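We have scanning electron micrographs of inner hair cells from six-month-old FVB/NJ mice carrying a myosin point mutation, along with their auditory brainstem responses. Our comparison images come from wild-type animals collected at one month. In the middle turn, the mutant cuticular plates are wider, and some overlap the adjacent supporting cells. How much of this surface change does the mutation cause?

Start with what produces a measured apical area. At a given cochlear position, write the mean mutant area at age t as M(t) = W(t) + D(t), where W is the wild-type mean and D is the mutation's effect. The available comparison gives

M(6) − W(1) = D(6) + [W(6) − W(1)].

This equals the mutation's effect only if the bracket is zero. In wild-type FVB/NJ mice, however, plates can enlarge and acquire a small knob by about four months, and overhang supporting cells by six. The bracket could explain much of the difference. Each step follows from this.

First, remove the bracket by measuring W(6) in the same background and turn, then calculate D(6) = M(6) − W(6). No standard correction can replace these animals, because the change is documented in a single colony and its size, cause, and exact onset are unsettled.

Second, hold the viewing angle constant, since projected area varies with tilt. Record knobs separately from area, and take the limits of normal from the six-month controls.

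Third, look inside, since different interiors can produce similar outlines. In radial sections viewed by transmission electron microscopy, a normal plate remains a uniform, dense matrix even in its overhang. A broken or sideways-displaced plate, with the apex bulging into the scala media, indicates pathology.

Fourth, check that interior by confocal labeling. Actin and spectrin should fill the plate except at the former kinocilium site, with microtubules around it. Central gaps containing microtubules indicate remodeling. This distinction is established only up to two months, so verify it in the older controls.

Finally, calculate affected cells divided by examined cells for plates and for bundles, and plot each against response amplitude loss at the matching frequency. Bundle damage may track that loss while plate shape does not, which is why good hearing could never justify setting the bracket to zero.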